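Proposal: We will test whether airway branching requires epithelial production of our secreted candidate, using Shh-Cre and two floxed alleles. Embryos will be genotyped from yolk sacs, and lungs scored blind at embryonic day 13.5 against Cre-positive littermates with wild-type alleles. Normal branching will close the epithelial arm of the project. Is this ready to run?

Review: Shh-Cre disrupts one copy of Shh, but your controls share that change.

My concern is that a negative result depends on the tool having reached everything. Whatever escapes can conceal a population's contribution. Small tracer injections in developing cortex, for instance, miss the earliest-born neurons, which then get misclassified by elimination. Here, undeleted epithelium could keep secreting, and you would abandon a tissue that matters.

Please revise first. Early Shh-Cre can give normal branching with floxed Wnt5a where later Sox9-Cre gives defects, probably owing to incomplete deletion. Experience varies among labs, so check your allele by measuring the floxed exon in sorted epithelium during branching. Add a second epithelial driver, even a later one. Without near-complete loss, report a negative result for this genotype only, and keep the epithelial arm open.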